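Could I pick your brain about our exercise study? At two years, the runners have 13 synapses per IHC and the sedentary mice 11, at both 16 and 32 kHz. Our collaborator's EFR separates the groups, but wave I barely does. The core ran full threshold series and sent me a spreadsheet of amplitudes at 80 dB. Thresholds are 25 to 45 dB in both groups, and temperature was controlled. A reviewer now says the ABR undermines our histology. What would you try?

My bet is that 80 dB is hiding the difference. In old mice with broad loss, wave I tends to track synapse counts better near 60 dB SPL, possibly because at high levels excitation spreads beyond the place you counted. A 15% synapse difference is also easily lost in ABR scatter.

1. Ask the core for the full waveform series. Make amplitude at 60 dB your main comparison, since growth slopes add little for broad loss. Check that the wave is measurable in your worst ears, falling back to 70 dB if it isn't. Cross-check at 20 to 30 dB above each ear's threshold, since your thresholds span 20 dB.
2. Re-pick P1 to N1 blind, excluding the summating potential, and include sex in the model.
3. If the groups still overlap, report the confidence interval. If it includes a 15% difference, the ABR doesn't contradict your histology.

Show the reviewer all levels, and explain that the EFR independently supports the counts and that its apparent advantage may come from measuring wave I at 80 dB.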